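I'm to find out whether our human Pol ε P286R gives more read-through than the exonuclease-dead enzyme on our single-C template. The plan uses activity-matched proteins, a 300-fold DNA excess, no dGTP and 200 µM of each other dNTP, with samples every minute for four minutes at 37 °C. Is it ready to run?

Only one sort of error is being forced, and an error that survives editing can make an intact enzyme resemble a disabled one. That can happen at C, where wild-type Pol ε inserts mainly A, perhaps unedited, and keeps pace with exonuclease-dead enzyme. Labs disagree on this, so anyone measuring proofreading loss should check their own controls and use A, G or T.

To mislead me, however, it would have to affect one side of my comparison, and wild type is on neither. My baseline already lacks proofreading. However freely wild type passes C, that can't change whether P286R exceeds the dead enzyme, and C can distinguish a mutator this strong.

I'll run it as written, confirm as usual that percent bypass holds steady, and average the time points.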